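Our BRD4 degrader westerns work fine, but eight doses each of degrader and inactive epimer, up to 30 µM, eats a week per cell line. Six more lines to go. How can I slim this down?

Cut each line to one gel: vehicle, five degrader doses in roughly fivefold steps around your known DC50, and the epimer at just the highest of those. Drop 30 µM unless you're studying the hook effect. Use one established time point, treat three lines in parallel in 12-well plates, and lyse directly in sample buffer. Include a shared reference lysate on each gel, and expand the series only for lines that behave differently.

If you need precise DC50s for all six, a 96-well in-cell western or immunofluorescence assay is better, once you've checked the antibody against your blots in one finished line.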